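A maize geneticist naturally assumes that a mutation restoring pollen fertility must appear in every fertile descendant. Yet crosses also select new restorers at other genes, so demanding perfect agreement can eliminate the right candidate.

Similarly, FTMap finds drug pockets by counting clusters of simulated probes. Its cutoff from soluble proteins rejects many real receptor pockets, probably in part because other sites draw probes away. Both rules demand something that genuine cases can lack.

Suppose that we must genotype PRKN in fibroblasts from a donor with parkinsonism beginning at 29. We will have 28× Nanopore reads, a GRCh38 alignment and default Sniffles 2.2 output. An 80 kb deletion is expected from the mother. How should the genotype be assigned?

Here the demand is that a deletion over 50 kb reduce central depth below about 0.66 of flanking depth. Heterozygotes should give 0.5, so uneven coverage can disqualify them, as new restorers disqualify a gene or low counts a pocket. The donor could wrongly become a carrier.

Defaults can report the maternal deletion while missing a larger paternal one, so leave a single call undetermined. Plot binned depth over the gene and a few megabases each side, estimating copy number as twice local depth divided by diploid baseline. Rerun with `--long-del-coverage 1.5`, and verify new deletions by depth and junction reads. Loosening the rule is only a partial cure here: large gains can escape both tuning and realignment, so assess them from depth. Phase any two variants before reporting compound heterozygosity.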